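Geneticists date a population's spread from the distribution of differences between DNA sequences. If their model permits one expansion but the data contain two peaks, it generally follows the dominant one, giving a date that may misrepresent the history.

Materials scientists obtain viscosity from how quickly a polymer step levels out. If the film slips on its support and the equation says it cannot, the liquid appears too runny. In each, a possibility denied by the model reappears as error in a fitted number.

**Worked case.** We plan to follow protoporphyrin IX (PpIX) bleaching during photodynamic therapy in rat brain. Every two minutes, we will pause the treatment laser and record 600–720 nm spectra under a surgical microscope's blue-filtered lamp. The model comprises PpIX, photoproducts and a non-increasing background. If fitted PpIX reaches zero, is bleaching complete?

The possibility denied here, like the second expansion or the slip, is a rising background. Leaked lamp light reflects from tissue and can exceed its autofluorescence, producing just that. The resulting error enters the fluorophore amplitudes. Its direction depends on their spectra, and weak PpIX, peaking toward the window's short end, probably reads low. Bleaching could appear finished too early.

Refit every time point with a straight background free to slope either way, retaining nonnegative PpIX and photoproduct terms. Estimate any bias by adding known PpIX signals to blank spectra. Compare each pixel's amplitude with its 99.99% confidence half-width, and where it falls below that, conclude only that PpIX is no longer detectable.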